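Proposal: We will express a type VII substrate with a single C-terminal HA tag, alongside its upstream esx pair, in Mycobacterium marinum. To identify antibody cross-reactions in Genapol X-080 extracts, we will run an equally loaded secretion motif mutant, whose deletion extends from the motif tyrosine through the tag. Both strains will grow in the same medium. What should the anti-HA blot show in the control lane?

Review: An altered protein is supplying the blank, which can be risky because leftover function produces real signal. Indeed, a motif point mutant can disappear from the medium yet remain fully Genapol-extractable, making deletion of the esx pair the preferred control for export.

For leftover export to contaminate this blank, though, the mutant must carry something that the antibody specifically detects. Your deletion physically removes the only HA tag. Wherever the shortened protein goes, it cannot give a true HA signal.

Expect an empty lane or only cross-reacting bands. Run the comparison as proposed, and mark bands in the control as antibody background.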